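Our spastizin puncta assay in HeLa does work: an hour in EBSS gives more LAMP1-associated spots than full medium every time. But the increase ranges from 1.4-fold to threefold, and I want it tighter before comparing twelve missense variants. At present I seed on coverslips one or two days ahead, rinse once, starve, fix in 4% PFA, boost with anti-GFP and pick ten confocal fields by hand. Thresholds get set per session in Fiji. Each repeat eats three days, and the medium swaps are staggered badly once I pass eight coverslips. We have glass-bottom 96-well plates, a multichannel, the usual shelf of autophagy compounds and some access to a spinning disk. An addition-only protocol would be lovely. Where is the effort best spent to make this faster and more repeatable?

Put the effort into moving your EBSS assay into the 96-well plates, with automated imaging and one analysis pipeline. Hand-picked fields, changing thresholds and uneven starvation probably explain much of the spread.

I'd keep the medium swap. Torin1 and rapamycin are the tempting addition-only options, but within an hour they push spastizin puncta below the fed baseline. Starvation releases mTORC1 from lysosomes, whereas these drugs trap it there, where it may block spastizin's Rag-dependent recruitment. The multichannel makes the exchange quick anyway.

Always seed 24 hours ahead, starting at about 10,000 cells per well for 60 to 70% confluence, and skip the outer wells. Feed with fresh medium two hours before the assay, since spent medium can raise your baseline. Rinse three times with 150 µl warm EBSS, then starve for 60 minutes in the CO2 incubator, giving fed wells identical rinses with full medium. Fix by adding an equal volume of 8% PFA for 15 minutes, in the same order and at the same pace.

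On the spinning disk, use autofocus and a high-NA 40x or 60x objective to take short stacks at 9 to 16 preset positions per well. Measure GFP intensity within a LAMP1 mask relative to the surrounding cytoplasm in each cell, which is less sensitive to thresholds than counting spots. Analyse the same narrow expression range for all variants, ideally in stable pools. If native GFP is bright enough, drop the boost and use a directly conjugated LAMP1 antibody to save time.

First run wild type, fed and starved, on three separate days. Recruitment also needs PI3P, so include EBSS plus 1 µM SAR405 or 100 nM wortmannin to define background. If the fed values wander, look at density and feeding, and if the starved values do, look at rinsing.

Twelve variants plus wild type, fed and starved in duplicate, then take 52 of the inner 60 wells, leaving eight for controls. Run three independent plates and compare both conditions with wild type on each, since fold change alone magnifies baseline noise.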